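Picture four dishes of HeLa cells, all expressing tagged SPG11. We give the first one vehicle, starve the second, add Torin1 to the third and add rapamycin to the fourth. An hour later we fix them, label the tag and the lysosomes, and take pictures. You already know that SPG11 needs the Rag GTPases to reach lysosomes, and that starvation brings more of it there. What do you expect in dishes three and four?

Most people copy their starvation answer, since the kinase is inhibited either way. That forgets that an inhibited kinase still takes up room. Starve a cell and mTORC1 leaves the lysosome. Drug it and mTORC1 stays parked, perhaps keeping SPG11 out, though that competition is unproven. So both drug dishes should fall below dish one, losing even their resting puncta.

Always write down mTORC1's location before predicting recruitment. Then stain for mTOR to check it, and compare SPG11 puncta per cell against vehicle, counting the blank cells too.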